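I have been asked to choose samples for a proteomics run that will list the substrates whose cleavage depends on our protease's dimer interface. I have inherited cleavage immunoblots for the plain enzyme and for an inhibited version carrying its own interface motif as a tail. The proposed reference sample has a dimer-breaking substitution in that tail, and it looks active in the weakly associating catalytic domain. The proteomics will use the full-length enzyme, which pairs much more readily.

First I need a scrambled-tail reference, with the same residues and linker but the contacts out of register. I'll check that it matches unfused full-length enzyme at equal concentration in the proteomics buffer, since this approach has support from just one protein.

I'm tempted to think stronger pairing will eject the mutant tail, but that form could also grip it harder. The substitution breaks dimers by spoiling both faces, whereas the tail sits tethered against an intact one. If it silences my reference, real substrates will show no difference and vanish from our list.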